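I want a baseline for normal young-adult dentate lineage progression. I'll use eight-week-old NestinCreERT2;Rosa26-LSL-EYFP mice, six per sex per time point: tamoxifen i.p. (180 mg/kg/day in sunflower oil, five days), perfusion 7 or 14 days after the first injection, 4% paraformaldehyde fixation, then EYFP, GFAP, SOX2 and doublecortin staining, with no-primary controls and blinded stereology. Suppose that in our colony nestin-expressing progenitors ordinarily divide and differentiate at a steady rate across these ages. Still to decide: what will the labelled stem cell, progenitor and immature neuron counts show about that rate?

Inducible fate mapping relies on the inducer marking cells without changing what they subsequently do. That is fairly safe when you are identifying stable cells or tracing ancestry after a long washout. Your material is a dividing, hormone-responsive population, and its rate of division is the very thing you want to measure.

Tamoxifen and its active metabolites enter the brain, act on oestrogen receptors and can reduce progenitor proliferation. You would give 900 mg/kg in total, a regimen that can also cause weight loss and stress, both of which affect neurogenesis. Your harvests fall only about three and ten days after the last dose, so much of the chase overlaps drug exposure, and lost divisions leave fewer descendants even after clearance. As a rough illustration, losing one amplifying division halves a clone's output. A steady rate in untreated colony mice offers no protection against this, and neither no-primary controls nor blinded counts would reveal it, because every mouse receives tamoxifen.

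The method also works best with a brief pulse into one starting population. Here recombination continues for five days or more and marks both stem cells and some intermediate progenitors. That spread is comparable to your seven-day interval, so the counts can show the order of progression much better than its speed.

I would expect mostly GFAP/SOX2-positive radial cells and SOX2-positive progenitors at day 7, with more doublecortin-positive cells by day 14. Those counts will describe progression after high-dose tamoxifen, probably with reduced proliferation and neuronal output, and cannot be taken as the normal rate. For that baseline, add oil-treated and uninjected littermates and compare them with tamoxifen-treated mice using an EdU pulse-chase, Ki67 and total doublecortin counts, since the controls will have almost no EYFP. If the groups differ, use the untreated EdU data as your baseline, and validate any lower dose or longer washout against it.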